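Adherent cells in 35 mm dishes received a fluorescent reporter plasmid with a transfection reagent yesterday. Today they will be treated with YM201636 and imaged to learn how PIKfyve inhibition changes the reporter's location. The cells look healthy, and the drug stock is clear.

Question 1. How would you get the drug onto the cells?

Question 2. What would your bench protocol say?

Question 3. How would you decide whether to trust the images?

Answer 1. Most people would pipette the drug into the dish or exchange the medium once. Both leave transfection reagent present, and YM201636 can readily precipitate when it meets such reagents, however clear the stock was. The dissolved dose then falls, so inhibition may look weak, vary among dishes, or differ falsely between transfected and untransfected cells. Wash at least three times with complete medium first. An overnight wait has not been shown to make this unnecessary.

Answer 2. The protocol has five steps.

1. Warm at least 8 mL of complete medium per dish.
2. Prepare the drug in a portion of this medium, which must never have touched transfection reagent. Prepare vehicle medium too.
3. Remove the old medium, gently add about 2 mL of drug-free complete medium, rock, and aspirate.
4. Continue until you have done at least three washes, never letting the cells dry. Give every control the same washes.
5. Add the treatment medium, start timing, and return the dishes to the incubator.

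Answer 3. Inspect the dishes after dosing and again before imaging for crystals or new particles, using transfected cells given vehicle as the reference. Also give the same drug medium to mock-transfected and untransfected cells and compare their vacuolation. If there is precipitate or the mock response is weaker, repeat with additional washes before trying more drug.

Merely finding vacuoles is insufficient. HeLa cells show mild vacuolar effects after four hours at only 100 nM, so much of a micromolar dose could be lost while vacuoles still form. For other lines, work out dose and timing in washed cells.

These checks matter because the warning comes from a bench observation. The mechanism, the size of the loss, and the range of reagents involved are unknown, and three washes is an inexpensive precaution that has not been optimised.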